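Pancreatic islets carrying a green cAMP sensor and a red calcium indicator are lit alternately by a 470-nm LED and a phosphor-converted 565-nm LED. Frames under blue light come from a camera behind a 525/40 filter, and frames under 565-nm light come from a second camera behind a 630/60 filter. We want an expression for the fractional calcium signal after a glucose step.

Start by weighting each indicator's emission by the fraction reaching the camera: F565 = a × Red + b × Green, after background subtraction.

Green can be appreciable if the LED's 425-nm secondary peak escapes its excitation filter. Behind a multiband emission filter, b is also large, and an excitation longpass becomes necessary.

Here the 630/60 filter passes only red light, so b is nearly zero and F565 ≈ a × Red. Dividing by the baseline F0 cancels a, leaving the ordinary ΔF/F = (F565 − F0)/F0. Use it without adding a longpass.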